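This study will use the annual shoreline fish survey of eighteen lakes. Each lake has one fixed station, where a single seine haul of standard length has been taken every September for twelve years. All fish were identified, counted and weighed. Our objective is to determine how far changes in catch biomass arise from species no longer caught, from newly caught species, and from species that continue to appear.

Sampling noise will be estimated within hauls. We will not randomise fish among years, since a null that retains annual totals also retains any general decline.

Each haul's N fish will be randomly allocated to two nonempty halves, with the size of A drawn from Poisson(N/2). Partitioning biomass between A and B, in both directions, will provide the lag-zero observations. Temporal comparisons will use these identical halves, A to A and B to B, so that every value refers to half a haul.

Starting from each of the first six years, we will regress lost, gained and shared-species components on lag, including zero and all lags with two or more year pairs. Lake, starting year and comparison year will be random effects. We will summarise 1,000 random subsets, each using a haul at most once, by their median and 2.5th and 97.5th percentiles, then repeat without lag zero.

The approach has little field validation, and schooling could make halves too similar. We will therefore check them against duplicate hauls. Losses will not be interpreted as extinctions.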